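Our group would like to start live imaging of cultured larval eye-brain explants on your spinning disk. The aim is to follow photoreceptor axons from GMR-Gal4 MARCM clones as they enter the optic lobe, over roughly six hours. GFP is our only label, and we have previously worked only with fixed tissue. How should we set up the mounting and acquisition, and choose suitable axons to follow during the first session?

I'd mount the explants in low-melting agarose in a glass-bottom dish and use the first session to establish that axons keep growing for six hours.

- Dissect third instars in Schneider's medium with 10% serum and about 10 micrograms per mL insulin. Keep the optic stalk slack and remove the mouth hooks, whose muscles twitch.
- Place the lobe against a number 1.5 coverslip in about 0.5 to 0.7% agarose, cooled to near 30 degrees. Add 2 mL of medium and keep it humidified at 25 degrees, without CO2.
- Use a 40x silicone or water objective if available. Start with low 488 nm power, 100 to 200 ms exposures and 1 micron steps over 30 to 40 microns, every five to ten minutes.
- Choose small, isolated clones near the front of GMR expression, with growth cones in or just beyond the stalk. The brightest axons are usually older and have already stopped.
- Trace each axon to a GFP-positive cell body in the disc. Expect Bolwig's nerve, the larval optic nerve, to be green despite Gal80. It has already grown through the stalk and could pass for a stalled clone. Check its appearance in a clone-free explant of the same genotype.

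Follow three or four control explants and leave another unilluminated. If only the imaged ones stall or bleb, reduce the light. If all do, improve dissection and medium exchange.

Check brightness before booking, because Gal80 perdurance and GFP maturation can hide the youngest axons. Earlier clone induction or a second reporter copy helps.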